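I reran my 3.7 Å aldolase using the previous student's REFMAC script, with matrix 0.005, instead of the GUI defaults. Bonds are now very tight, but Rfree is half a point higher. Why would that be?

Probably the script is slightly over-restraining the model. The matrix value weights the X-ray data against geometry, so 0.005 favours ideal bonds, whereas the GUI chooses a weight automatically. Automatic weighting usually gives a slightly better Rfree even at 3.7 Å, though half a point is too little to worry about.

The script may also add riding hydrogens, which can cost about as much in REFMAC at this resolution (MAKE HYDROGEN NO turns them off). Or it may omit jelly body, NCS restraints or TLS, or use a different free flag, so compare the two logs, which also give the automatic weight.

I'd go back to auto. To check, run 0.005, 0.01, 0.02 and auto from the same model, with everything else identical and enough cycles for Rfree to plateau. Take the lowest Rfree that keeps good Ramachandran and clash scores, with bond RMSD around 0.01 Å or below. If they're effectively tied, keep auto.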